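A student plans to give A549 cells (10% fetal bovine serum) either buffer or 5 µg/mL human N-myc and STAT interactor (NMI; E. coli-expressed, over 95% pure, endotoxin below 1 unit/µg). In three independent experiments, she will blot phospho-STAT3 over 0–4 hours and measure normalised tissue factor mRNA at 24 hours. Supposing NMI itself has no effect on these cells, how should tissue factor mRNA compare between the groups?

Recombinant protein made in E. coli brings some bacterial material with it, and the most relevant contaminant is lipopolysaccharide, which can induce tissue factor through TLR4. A buffer control does not contain it, so a response to the preparation could in principle occur without any action of NMI.

Whether that happens depends on the dose and the cell. At 5 µg/mL protein and less than 1 endotoxin unit per µg, the medium receives under 5 units/mL, or very roughly 0.5 ng/mL lipopolysaccharide at most. That could stimulate monocytes, which are extremely sensitive. A549 cells, however, have weak surface TLR4 signalling and little membrane CD14. Even with serum supplying soluble CD14 and lipopolysaccharide-binding protein, they generally need doses hundreds to thousands of times higher to give a modest response. Tissue factor is also an early-response gene, so any slight initial stimulation would probably have faded by 24 hours. This amount of endotoxin is therefore very unlikely to affect her measurement.

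Tissue factor mRNA should be essentially the same in the two groups, giving an NMI-to-buffer ratio near 1, with ordinary scatter among the three experiments. Both groups will have a baseline level, since A549 cells express tissue factor and share the same serum-containing medium. The phospho-STAT3 blots should likewise show no consistent difference between NMI and buffer at matching times over the 0–4 hours.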